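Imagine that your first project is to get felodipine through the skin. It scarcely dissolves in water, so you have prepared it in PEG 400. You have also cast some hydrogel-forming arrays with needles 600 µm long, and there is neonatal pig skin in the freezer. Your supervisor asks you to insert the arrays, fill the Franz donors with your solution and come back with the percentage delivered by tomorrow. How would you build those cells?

What catches a specialist's eye is that the reservoir is a liquid with practically no water in it. These needles conduct drug only once swollen, and here the water must come from the skin. If they ease out early, the route never opens.

You cannot simply cover the backing with a solid block, because the solution has to reach it. So you might think of a weight made from mesh. But that merely rests there, and it can let the array come free. Some cells will work, others will give nothing, and you may wrongly blame the drug. Sticking the edges down with foam holds better, but hides part of the backing.

What you want is a rigid open grid, locked in by the cell's own clamp.

Build it from the bottom. Prepare the receiver fluid with enough co-solvent to maintain sink conditions, judging from solubility you have measured. Take skin about 350 µm thick and fasten it below a steel ring half a millimetre deep. That ring surrounds the array and gives the gel somewhere to grow. Put dental wax underneath and drive the needles in for thirty seconds with a flat syringe plunger. Remove the wax and move the skin to the receiver. The steel grid goes over ring and array, the donor goes over the grid, and you clamp the lot. Then pour in about a millilitre, seal the top and sample within fifteen minutes. Alongside, run cells with no needles to see what crosses unaided.

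Tomorrow, examine each one. You want swollen needles still in the tissue, and a full set of punctures on staining with methylene blue. Hard needles above an imprint, with no drug below, tell you the array came out.

This design has had only limited laboratory testing with one hydrogel, so check in a pilot that your ring suits your array's thickness and swelling.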